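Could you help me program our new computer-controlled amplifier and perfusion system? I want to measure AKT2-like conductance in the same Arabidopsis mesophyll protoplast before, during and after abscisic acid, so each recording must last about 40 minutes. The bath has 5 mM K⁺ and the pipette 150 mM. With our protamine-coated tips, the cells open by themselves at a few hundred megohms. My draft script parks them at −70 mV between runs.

Change that parking command to 0 mV. When these protoplasts open without a gigaseal, sustained negative voltage often makes inward current grow until the cell is lost, so you might never reach washout.

1. Have the script select 0 mV before the tip touches the cell.
2. Delay the baseline until the holding current has fallen and leveled off, usually within ten minutes.
3. Measure input and access resistance with small steps, since a bad seal also looks quiet near zero.
4. In each treatment period, run one-second pulses from +120 to −160 mV. Brief negative excursions are tolerated.
5. Rest at 0 mV for 20–30 seconds between pulses and throughout solution changes. Confirm that loading a protocol does not restore −70 mV.

Most of your conductance stays active at this hold, so disable automatic leak subtraction. Correct voltages for the junction potential afterward.

This advice comes from one laboratory's experience, and the mechanism is unknown. If your hormone question requires a negative hold, first compare drift and survival in spare cells.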